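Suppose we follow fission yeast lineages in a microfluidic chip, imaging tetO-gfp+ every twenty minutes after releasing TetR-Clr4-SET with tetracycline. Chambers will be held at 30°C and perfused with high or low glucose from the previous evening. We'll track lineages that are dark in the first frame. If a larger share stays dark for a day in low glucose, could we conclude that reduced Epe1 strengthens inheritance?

Best answer: You'd be selecting starters by a threshold, from groups that have already been treated differently. Passing the same threshold doesn't put them in the same state, and the ones that pass may be typical of one group but exceptional in the other. Counting only initially dark lineages amounts to dividing by the starting off fraction. Your low-glucose lineages could be an unusual subset, and fewer divisions would further flatter their persistence, so you might announce better memory where none exists.

There is specific reason for caution. In ordinary cultures, low glucose and git3Δ both leave this reporter less silenced before release, although they enhance spreading at a native boundary. They therefore don't mimic epe1Δ, and the explanation is unknown. Whether perfused cells behave likewise needs checking.

Image all cells before tetracycline, and compare the full intensity distributions between media, alongside GFP-negative and unsilenced controls. If they match, compare retention per division as well as per hour. If they differ, report altered initial silencing and withhold the inheritance claim. Where there is a distinct dark population, you could sort it from matching cultures, check H3K9 methylation by ChIP, and track it with and without tetracycline. That approach is unvalidated, and would speak only for those selected cells.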